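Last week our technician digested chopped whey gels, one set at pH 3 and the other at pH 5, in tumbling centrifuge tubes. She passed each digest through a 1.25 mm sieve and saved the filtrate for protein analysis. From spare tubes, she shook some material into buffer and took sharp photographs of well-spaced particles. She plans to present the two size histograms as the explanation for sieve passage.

Shaking in buffer may have erased the difference she needs. The sticky pH 3 gel can tumble as clumps too large for the sieve, whereas pH 5 pieces of the same fineness go through.

She should gently empty a fresh digest into a wide dish and photograph it before adding anything. Each clump counts as one object, and the share of area in objects wider than 1.25 mm is what she should compare with retention. Dispersed pictures come afterwards. Clump sizes remain unconfirmed, so she should try both views on her gels.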